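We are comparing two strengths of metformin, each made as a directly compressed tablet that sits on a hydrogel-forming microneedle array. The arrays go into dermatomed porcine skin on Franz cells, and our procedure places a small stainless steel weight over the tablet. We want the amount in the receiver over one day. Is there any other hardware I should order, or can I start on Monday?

You can start with what you have. Extra hardware matters when a liquid reservoir must reach the backing through whatever holds the array down. A loose permeable weight can then let the needles lift before skin moisture swells them, and the remedy is a clamped grid over a spacer. Your tablet is solid and transmits the load straight to the array, so the conventional weight suits it.

With the skin lying on dental wax, insert each array using 30 seconds of firm pressure. Centre the tablet and weight on it, clamp the cell and cover the donor. Use identical weights for both strengths, distribute skin from each animal across both groups, and include tablets on unpunctured skin as controls.

Check that the buffer can dissolve the higher dose with a wide margin. Draw samples from a quarter of an hour onward, replenishing the receiver and correcting for drug withdrawn. Finish with the routine check for swollen, embedded needles, then compare the strengths by both cumulative mass and percentage of dose.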